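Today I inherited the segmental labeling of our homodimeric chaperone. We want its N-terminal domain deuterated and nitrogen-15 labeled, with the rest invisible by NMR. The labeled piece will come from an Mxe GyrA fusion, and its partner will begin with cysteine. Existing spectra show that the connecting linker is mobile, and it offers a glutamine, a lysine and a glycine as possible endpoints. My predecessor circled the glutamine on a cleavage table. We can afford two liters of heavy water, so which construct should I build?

What matters is how much isotope reaches the ligated protein, and that points me to glycine despite its poor ranking. Gln and Lys can let almost half the fusion hydrolyze before harvest, turning expensive label into unligatable fragment. Gly usually preserves about nine tenths or more. Cooling to 18 °C could protect the Gln construct, but it would cost expression, so that is my backup.

Support for Gly is limited and reports conflict, so I will rehearse unlabeled:

1. I will induce for about six hours at 25 °C and calculate loss from a thiol-free gel as intein/(intein + fusion), using intensities divided by molecular mass.
2. After thiol-free chitin binding, I will apply 200 mM MESNA in strong HEPES buffer, pH 7.4, for at least 12 hours at room temperature, then inspect the beads and look for the 124 Da gain.
3. I will expose the partner's cysteine with a protease and ligate as close to 1 mM as possible. Both subunits must be ligated, so 50% efficiency would mean only about 25% complete dimer.

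I will buy the heavy water once the product passes our chaperone assay.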